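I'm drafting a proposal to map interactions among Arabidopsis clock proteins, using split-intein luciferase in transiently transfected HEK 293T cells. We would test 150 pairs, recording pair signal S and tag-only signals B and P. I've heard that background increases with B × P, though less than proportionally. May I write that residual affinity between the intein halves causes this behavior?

Write that such affinity is the most likely reason background grows with expression. Why it grows so gently is a separate matter, with splicing outside mass-action kinetics and a compressed readout both plausible.

You can state the pattern outright: ten times the product gives about five times the background, so dividing by B × P overcorrects high-product pairs.

In the proposal, commit to measuring dozens of presumed non-binders across your candidates' range, fitting log S = α + β·log(B × P) to them alone, and ranking all 150 pairs by observed minus predicted log S.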